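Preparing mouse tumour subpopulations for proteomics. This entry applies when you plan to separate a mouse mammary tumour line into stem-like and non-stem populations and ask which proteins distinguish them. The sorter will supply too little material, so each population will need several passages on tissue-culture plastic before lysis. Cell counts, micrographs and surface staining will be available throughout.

Most people reach for serum-free mammosphere medium, hoping to preserve stemness. In attached human HMLER mammary cells, that backfires: within a fortnight, non-stem cells die and epithelial cells appear among the stem-like ones. Both phenotypes last about a month in complete medium with serum. Labs differ in their results, and the effect isn't established in mouse lines, so test yours.

1. Sort stringently, because stray cells could multiply. Purity above 99.5% works.
2. Record viability, shape and your sorting markers immediately, so that later changes have a baseline.
3. Keep each population attached for 14 days in complete medium with 10% serum, beside any alternative. Spheres cannot tell you how attached cells will behave.
4. Repeat the baseline measurements, since a thriving flask can still be mixed.
5. Restain at harvest with parental cells as the gating reference, because a lysate hides mixtures.

Adopt complete medium once both populations prove viable and distinct in it. If every medium fails, lyse cells soon after sorting.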